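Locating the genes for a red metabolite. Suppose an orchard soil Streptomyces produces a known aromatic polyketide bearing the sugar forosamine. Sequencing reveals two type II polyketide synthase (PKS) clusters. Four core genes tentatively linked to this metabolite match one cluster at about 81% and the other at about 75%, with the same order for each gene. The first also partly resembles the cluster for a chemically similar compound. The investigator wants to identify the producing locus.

Find the forosamine genes first. Search the genome by tblastn with SpnO, SpnN, SpnQ, SpnR and SpnS, seeking complete hits grouped near a glycosyltransferase. If they accompany the weaker candidate's complete minimal PKS, provisionally assign that cluster the entire molecule, backbone included.

The rival's higher scores and resemblance to a related pathway may reflect only ancestry. Give it a role only if a missing function or an experiment requires one.

Because evidence is narrow and findings vary among laboratories, verify the assignment through ketosynthase inactivation and complementation.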